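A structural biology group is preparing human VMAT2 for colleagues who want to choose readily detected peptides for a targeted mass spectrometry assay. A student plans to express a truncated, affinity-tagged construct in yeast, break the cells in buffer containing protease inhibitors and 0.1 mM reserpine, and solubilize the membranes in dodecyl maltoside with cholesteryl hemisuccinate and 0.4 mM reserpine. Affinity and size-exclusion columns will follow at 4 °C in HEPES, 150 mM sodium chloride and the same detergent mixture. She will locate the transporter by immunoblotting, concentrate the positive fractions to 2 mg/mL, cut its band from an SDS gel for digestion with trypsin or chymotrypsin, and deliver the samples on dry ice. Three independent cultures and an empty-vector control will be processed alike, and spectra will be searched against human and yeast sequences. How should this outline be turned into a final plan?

The colleagues need enough identifiable VMAT2 polypeptide to see which peptides digest and ionize well, and that sets the standard for the preparation. Reserpine is present during lysis and solubilization but absent from the column buffers, which might matter if the goal were a stable, ligand-bound structure. Here the protein will be denatured in SDS and digested, so loss of ligand or native conformation matters only if it severely reduces recovery. Cold buffers containing dodecyl maltoside and cholesteryl hemisuccinate make that fairly unlikely, and the immunoblots would show it. Neither extra reserpine nor an activity assay is justified.

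Concentrating the sample may also concentrate detergent, but electrophoresis and ordinary gel washing should remove most of it. Yeast proteins will probably share the band, and the empty-vector control and combined sequence search are adequate to distinguish them. Trypsin will cover the membrane helices poorly, but chymotrypsin offers complementary cleavage, and a targeted assay needs only a few good peptides.

The construct does limit what can be learned. Deleted regions cannot be assessed, and peptides that span the tag or a truncation boundary will not exist in native VMAT2. Those containing glycosylation sites in the large luminal loop may also behave differently in human material. These are limits on peptide selection and do not require a different purification. The more immediate handling risk is that this very hydrophobic protein could aggregate if boiled in sample buffer, leaving little in the band to be excised.

The outline should become the final plan with its purification, cultures and control unchanged. The written protocol should specify incubation in SDS sample buffer at room temperature for about 20 minutes without boiling, and the shipment should include the exact construct sequence with its tag, truncation boundaries and potential glycosylation sites marked.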